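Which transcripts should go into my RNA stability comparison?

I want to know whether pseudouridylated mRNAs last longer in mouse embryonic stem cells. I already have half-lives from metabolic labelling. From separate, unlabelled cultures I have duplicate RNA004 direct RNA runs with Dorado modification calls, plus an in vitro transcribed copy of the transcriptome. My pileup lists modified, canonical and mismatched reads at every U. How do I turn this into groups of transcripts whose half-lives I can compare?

Your comparison depends on the site list, and the easiest way to spoil it is to demand U-to-C mismatches as confirmation. That worked on RNA002. With RNA004, even complete modification may leave almost no mismatch, so you would move truly modified transcripts into your comparison group and blur any difference. Adding C reads to the modified count is also unsafe, because variants and mismapping produce them.

Build the groups this way:

1. Drop genomic variants. Keep positions with at least 20 valid reads, which are reference-matching reads called either modified or canonical.
2. Look up the reference 9-mer centred on each position, matching the span of the pore model.
3. Measure that 9-mer's false-positive rate in your in vitro sample under identical model and threshold settings. Calls lacking this control stay provisional.
4. Subtract that rate from modified/valid. Retain and rank sites at 20% or above, however low their mismatch.
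5. Flag low coverage, low-complexity sequence and sites within five bases of another putative modification. Set aside mismatch-rich sites with little Dorado signal for separate testing.
6. Estimate chance hits as the binomial probability of passing at the background rate, times the number of positions screened. Systematic errors come on top of this.

Compare transcripts carrying an unflagged passing site with similarly covered transcripts having no candidate. Leave ambiguous and poorly covered transcripts out of both groups.

Then repeat the comparison using only high-confidence sites, those with independent support such as a chemical map of the same cell type. Check your duplicates too, but their agreement isn't validation. Overlap with chemical maps can be small, and nobody yet knows which method errs, so don't reclassify unsupported sites as unmodified.

Experience varies between labs, and accuracy at partial occupancy is unestablished. Check the sites driving your conclusion against matched modified and unmodified oligonucleotides. Redo the background if you change models, and keep RNA002 data out of this pipeline.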